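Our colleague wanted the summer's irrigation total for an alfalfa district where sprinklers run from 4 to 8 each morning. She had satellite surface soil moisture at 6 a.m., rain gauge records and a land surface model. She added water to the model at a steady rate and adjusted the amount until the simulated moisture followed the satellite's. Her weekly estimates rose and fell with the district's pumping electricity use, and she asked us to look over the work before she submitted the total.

Rerun the estimate with every candidate amount applied between 4 and 8 a.m. Pulses can keep modeled soil wetter on average than an equal steady supply, probably because less evaporates. The effect therefore goes beyond the satellite passing during watering. Her model would make up the missing moisture with extra water, and since 0.01 cm³/cm³ can shift the estimate by 20% or more, her total could be about half again too high. Tracking electricity use cannot rule this out, because inflated estimates can still correlate excellently.

For the rerun, check model–satellite offsets on comparable unirrigated land, then draw about 100 amounts per 24-day window. Weight each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Normalize the weights, subtract rain from the weighted mean water input, and resample the model states for the next window.

Findings on this effect differ between labs, so she should check it locally. She can simulate a known morning irrigation total, retrieve it under both schedules, and compare the seasonal biases.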